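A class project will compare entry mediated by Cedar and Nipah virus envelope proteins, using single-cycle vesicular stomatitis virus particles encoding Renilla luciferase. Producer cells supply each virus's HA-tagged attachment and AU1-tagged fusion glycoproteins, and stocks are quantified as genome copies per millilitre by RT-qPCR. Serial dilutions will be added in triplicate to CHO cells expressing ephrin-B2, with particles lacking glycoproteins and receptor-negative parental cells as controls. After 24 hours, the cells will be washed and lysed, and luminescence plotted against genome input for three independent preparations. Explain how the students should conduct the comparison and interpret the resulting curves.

Let's put rough numbers on a well. With 20,000 cells and, for illustration, one successful entry per thousand genomes, a million genomes infects about 5% of the cells, whereas a hundred million reaches nearly all of them. Cells and their expression capacity eventually run out, so two different stocks could converge at the top. Our dilution series reveals this, and single-cycle particles cannot amplify differences by spreading.

At the bottom, carried-over luciferase or residual VSV-G could mimic entry. Washing and 24 hours of new expression should leave these small beside the true signal, and our two negative controls show where they begin to matter.

We should therefore plot both axes logarithmically and compare the viruses where signals clearly exceed both controls and slopes are near one. For each preparation, we average the triplicates and calculate background-corrected light per genome, then summarise the Cedar-to-Nipah ratios across the three preparations. A parallel curve shifted tenfold to the left means tenfold more entry per genome, while overlapping curves mean similar efficiency. Signal confined to ephrin-B2 cells shows receptor dependence. The design supports this comparison, which reflects glycoprotein incorporation as well as binding and fusion; HA and AU1 blots of pelleted particles can help explain any difference.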